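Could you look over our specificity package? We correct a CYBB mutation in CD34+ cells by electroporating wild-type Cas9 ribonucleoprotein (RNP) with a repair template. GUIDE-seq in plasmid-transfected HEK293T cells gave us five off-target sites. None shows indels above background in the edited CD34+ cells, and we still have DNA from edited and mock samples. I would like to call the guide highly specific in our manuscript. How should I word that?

For now, write only that those five sites had no detectable indels, and give your detection limit. Plasmid expression usually increases off-target editing, but that does not make your list complete. Tag capture misses some rare breaks, and the sites most vulnerable in CD34+ cells may be different ones. All five can be clean while others are edited.

Before claiming more, I would do the following.

1. Search the genome with COSMID, allowing up to three mismatches in the 19 PAM-proximal bases.
2. Add every prediction to your five sites, including any that were negative in HEK293T. Expect dozens.
3. Deep-sequence them all in CD34+ cells edited under your treatment conditions, comparing each site with its mock.
4. Confirm faint signals in other donors, ideally including patients.
5. If any hold up, try high-fidelity Cas9, resequence, and check that on-target indels, template integration and viability are maintained.

Evidence for such misses rests on one guide, so their frequency is unknown, but your stored DNA lets you check yours. Unlisted sites, large deletions and rearrangements will remain unassessed.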